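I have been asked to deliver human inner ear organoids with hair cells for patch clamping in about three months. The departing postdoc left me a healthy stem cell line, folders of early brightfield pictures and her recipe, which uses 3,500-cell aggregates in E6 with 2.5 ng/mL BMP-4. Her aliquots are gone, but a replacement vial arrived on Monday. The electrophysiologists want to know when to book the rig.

Any date I give depends on otic induction working in the first week. If I simply copy her dose, I could wait two months for hair cells that never appear. With her lot I would expect it to work even in another healthy line, but requirements reportedly range from 1.25 to 20 ng/mL between preparations.

So my first plate gets a zero control and six doublings from 0.625 to 20 ng/mL. I must reserve the microscope for day 3, since about half of lines become too dense afterward. I will measure the outer epithelium in three places on about ten aggregates per dose, averaging by aggregate and then by dose. I want the mean nearest 36 µm, allowing for an SD of roughly 6 µm. A reading of 50 would suggest too little BMP-4.

This has not worked equally well in every lab, so I will book the rig only after seeing day 21 vesicles positive for CDH1, TFAP2A, SOX10, SOX2 and SIX1. From about day 65, I can look for MYO7A-positive hair cells.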